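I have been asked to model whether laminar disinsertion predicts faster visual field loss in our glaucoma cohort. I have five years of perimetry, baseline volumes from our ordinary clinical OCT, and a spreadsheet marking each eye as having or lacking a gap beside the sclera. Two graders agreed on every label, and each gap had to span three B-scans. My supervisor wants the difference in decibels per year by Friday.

Normally I would put the agreed labels straight into a mixed model, but both graders could have agreed on an optical artifact. Scleral birefringence can shift light into a polarization that conventional OCT misses, darkening an intact insertion across several B-scans. Such eyes would contaminate my defect group and could distort the slope difference.

So the labels come first. I will request dense rescans of flagged eyes with polarization-diversity detection and balanced reference powers. Using the two complex channel signals, I will relocate each gap in |E1 + E2|², the conventional equivalent, then open the identical slice in the polarization-independent |E1|² + |E2|². Filling in means artifact, while unshadowed persistence supports a defect. The en face pair should agree.

That may not happen by Friday. Meanwhile, my predictor is "suspected disinsertion, birefringence artifact not excluded," with the scanner named and central holes coded separately. I will refit after relabeling some marginal gaps as intact, including the most influential eyes, and see whether the association holds. Probably only a minority are false, but no rate is reliable enough to use as a correction.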